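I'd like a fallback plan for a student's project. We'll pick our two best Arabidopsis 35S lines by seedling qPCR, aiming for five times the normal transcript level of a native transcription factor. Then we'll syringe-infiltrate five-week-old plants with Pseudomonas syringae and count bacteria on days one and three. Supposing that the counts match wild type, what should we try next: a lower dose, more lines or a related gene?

All three options assume that a contrast established before the test survives the test. But a challenge can move either side of a comparison, and if the two sides converge, a null result says little about the factor being studied.

Your fivefold figure will describe seedlings. In infected leaves, a native gene can be induced enough to wipe out an advantage of that size. The 35S contribution may itself shrink within about a day, although it can also hold or grow, and the conflict between labs is unexplained. You could abandon the right gene without ever having tested an excess of it.

First find out what the infiltrated leaves contain. Repeat the experiment, dividing tissue between counts and expression assays on both days, and add a harvest at 14 to 20 hours. Take untreated and time-matched mock leaves from both lines and wild type. Measure transcript and protein, native plus transgenic, against references confirmed as steady during infection. If a line falls below its mock, its level hasn't been maintained. If infected wild type rises to meet it, the control has caught up. Move on to your other options once you know whether the infected lines really exceed infected wild type.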